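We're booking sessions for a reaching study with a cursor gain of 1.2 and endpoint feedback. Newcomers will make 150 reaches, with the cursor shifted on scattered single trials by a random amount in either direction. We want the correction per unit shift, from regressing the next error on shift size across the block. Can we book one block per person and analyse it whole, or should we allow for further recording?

One estimate across a whole session does invite the question of whether different phases are being blended, with one obscuring another. That happens when error change is regressed on a person's own error. Large misses from learning the gain then dominate the predictor and reduce the rate, so a steady-state window is needed.

Your predictor, though, is a shift that you assign at random. Early misses can't inflate it or systematically line up with it. Such catch trials also restart learning, so searching for a settled window would be inappropriate.

Book the single block. Regress the next signed error on shift size across it, with an intercept, and report the coefficient and its confidence interval as the response to imposed perturbations.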